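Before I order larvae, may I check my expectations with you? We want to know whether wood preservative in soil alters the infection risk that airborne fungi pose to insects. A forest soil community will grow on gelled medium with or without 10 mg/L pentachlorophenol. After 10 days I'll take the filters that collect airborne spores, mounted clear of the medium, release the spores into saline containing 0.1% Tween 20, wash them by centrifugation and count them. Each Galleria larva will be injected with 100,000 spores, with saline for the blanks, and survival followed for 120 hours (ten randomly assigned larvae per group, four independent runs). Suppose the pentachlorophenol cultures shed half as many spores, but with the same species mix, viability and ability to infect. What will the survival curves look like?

I'd expect the two spore curves to overlap. You count the spores and give every larva 100,000, so the halved yield drops out, leaving the same dose of equally infectious material.

What could separate them is pentachlorophenol, or a breakdown product, riding in on the spores and poisoning the larvae. How much could get there? The filters never touch the medium, so transfer would have to be through vapour or the fungus itself, and the spores then go through detergent and a wash. As a rough estimate, 100,000 small spores weigh about 5 micrograms. At the medium's concentration, that mass would hold 0.05 nanograms. Even allowing thousandfold accumulation and no loss in washing, that's 50 nanograms in a 250 mg larva, or 0.2 mg/kg. Acute poisoning in animals generally takes something like tens of milligrams per kilogram. Breakdown products face the same limit on mass, so carryover is too small to shift survival.

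The saline larvae should nearly all survive, apart from an occasional injection injury. How fast the others die depends on which fungi are present, but both spore groups should decline together, with some scatter between runs, since each larva is worth ten percentage points. Halved shedding could reduce exposure in the field, and your spore counts will capture that separately.

So the first expectation holds: the two spore curves should be essentially the same over the 120 hours.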